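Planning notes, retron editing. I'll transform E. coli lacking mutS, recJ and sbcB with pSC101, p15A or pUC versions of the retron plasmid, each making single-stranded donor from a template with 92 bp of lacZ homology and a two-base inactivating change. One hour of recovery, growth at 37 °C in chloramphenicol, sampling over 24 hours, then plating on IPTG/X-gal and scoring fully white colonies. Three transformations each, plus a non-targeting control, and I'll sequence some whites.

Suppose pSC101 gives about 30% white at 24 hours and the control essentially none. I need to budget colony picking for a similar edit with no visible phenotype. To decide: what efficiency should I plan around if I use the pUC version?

More copies should make more donor, but each plasmid also carries the 92 bp template, to which that donor can anneal. Could this divert much of it? Roughly five pSC101 copies compete with the chromosomal target, whereas pUC supplies hundreds, and donor output is unlikely to keep pace once expression burdens the cell. Competition could therefore outweigh the dosage gain, depending partly on template orientation. I expect pUC to edit less well, although the size of the drop needs measuring.

I'll prefer pSC101, where ten colonies give about a 97% chance of a hit if 30% carries over. For pUC, I'll provisionally budget for a few percent, roughly 100 colonies, and revise that from its white count.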